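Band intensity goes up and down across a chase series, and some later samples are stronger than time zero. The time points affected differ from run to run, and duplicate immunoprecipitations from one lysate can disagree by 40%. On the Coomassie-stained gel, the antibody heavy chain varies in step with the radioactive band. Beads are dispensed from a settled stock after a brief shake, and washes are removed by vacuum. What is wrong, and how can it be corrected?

You are recovering different amounts of beads in each tube. The heavy chain should be constant, so its tracking the radioactive band, along with the disagreement between duplicates, puts the fault in bead handling. Uneven dispensing and losses to the vacuum probably both contribute.

Resuspend the stock fully as a 50% slurry, use a wide-bore tip, and remix before every tube. Better still, dilute it to about 10% and dispense 200 µL for a 20 µL bed. Spin washes at about 1,000 g for a minute and remove them by hand, leaving roughly 50 µL above the pellet. Remove the last of the final wash with a gel-loading tip.

To find which step is worse, compare pellets before and after washing. Unequal starting pellets implicate dispensing, while shrinking ones implicate aspiration. Before another chase, run three or four IPs from one unlabeled lysate and aim for heavy chains agreeing within 10 to 15%. If they still scatter, switch to magnetic beads.

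You can partly rescue the existing gels by dividing each radioactive signal by its heavy chain intensity, provided antibody input was equal and the stain is not saturated. Confirm any half-life from those data with a clean run.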